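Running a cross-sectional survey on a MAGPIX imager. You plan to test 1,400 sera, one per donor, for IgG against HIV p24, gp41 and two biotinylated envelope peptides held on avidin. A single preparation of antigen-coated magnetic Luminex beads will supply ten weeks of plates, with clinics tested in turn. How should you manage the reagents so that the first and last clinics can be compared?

Weeks of refrigeration can raise or lower these beads' signals, especially with biotinylated antigens, mimicking differences between clinics. Try freezing first. Straight after coupling, block and suspend the beads in PBS (pH 7.4), 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Put single-use portions at −80°C, since they tolerate one thaw, and refrigerate some. To learn whether freezing reduces drift, compare both against freshly thawed control serum at 24 hours and four to six weeks, adding newly coupled beads the second time. Use frozen stock if it matches those better.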